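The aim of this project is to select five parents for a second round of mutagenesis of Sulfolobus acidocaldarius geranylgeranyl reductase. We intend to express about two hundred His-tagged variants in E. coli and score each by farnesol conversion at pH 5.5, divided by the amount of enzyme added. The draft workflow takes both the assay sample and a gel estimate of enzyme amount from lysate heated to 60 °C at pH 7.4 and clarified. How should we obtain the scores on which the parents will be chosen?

Scores will be calculated from enzyme purified by metal affinity without heating. The draft workflow would divide by the amount dissolved at neutral pH, yet heated preparations of this reductase can largely precipitate at pH 5.5. A low score could then reflect lost enzyme, and the wrong parents could be carried forward. The precipitation is known only from a passing observation and remains unexplained, but the unheated, purified enzyme is active and stays soluble at this pH.

Filtered lysate from each 1 mL culture will be passed five times through a 20 µL cobalt tip. After washing, enzyme will be eluted in 80 µL of 10 mM PBS, pH 7.4, with 25 mM EDTA and 50 mM NaCl, and a small portion will be quantified by gel.

We will combine 75 µL of eluate with 18.5 µL of 1.08 mM FAD, 13.52 mM farnesol and 135 mM succinic acid, pH 4.0, then add 6.5 µL of 1 M dithionite. Conversion after 1 hour at 37 °C will be divided by enzyme added, and the five highest-scoring variants will become the parents.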